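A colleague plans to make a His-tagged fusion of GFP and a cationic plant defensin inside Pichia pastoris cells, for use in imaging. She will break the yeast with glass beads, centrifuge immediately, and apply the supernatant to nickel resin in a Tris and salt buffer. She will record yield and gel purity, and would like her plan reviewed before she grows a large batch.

Try overnight sarkosyl on a small lysate before scaling up. Cationic fusions from E. coli can be soluble yet bind nickel poorly and elute impure, and this treatment improves their recovery and purity. The benefit in yeast is uncertain, but immediate loading alone would never reveal it.

Prepare lysate in 40 mM Tris pH 8.0 and 500 mM NaCl with EDTA-free protease inhibitors, and divide it equally in three before centrifuging. Clarify and load one portion promptly. Mix the others gently for 15–18 hours at room temperature, one without detergent and one with 0.2% sarkosyl, then clarify and load. Give all three equal, excess resin. Wash and elute with a gradient to 500 mM imidazole, including 0.2% sarkosyl for the treated portion.

Blot the flow-throughs and washes. After dialysis, compare yield, purity, aggregation and activity. This shows whether treatment helps, without explaining why. If all three bind poorly, inspect the tag and resin. Adopt sarkosyl if it clearly gives more pure, active, unaggregated fusion, and otherwise take the better detergent-free route.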